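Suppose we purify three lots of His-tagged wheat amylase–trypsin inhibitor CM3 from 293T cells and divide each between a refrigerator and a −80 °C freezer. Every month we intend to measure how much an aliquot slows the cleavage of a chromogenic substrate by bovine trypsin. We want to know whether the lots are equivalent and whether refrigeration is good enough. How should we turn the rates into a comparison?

An inhibition assay can register only the loss of activity that the protein had at the start, and CM3 from 293T cells inhibits neither commercial trypsin nor α-amylase.

Let v₀ be the rate with matched buffer and v the rate with protein. Inhibition is I = 1 − v/v₀. In the proportional part of the dose curve, I ≈ kcf, where c is concentration, f is the fraction still active, and k is potency against the chosen enzyme. At equal concentrations, f ≈ I(stored)/I(fresh). When k is zero, intact and ruined samples both give zero, and their ratio is noise. The method must therefore establish that k is positive and that damage lowers I.

1. Run dilution series of fresh CM3 and a native wheat inhibitor preparation together against trypsin. Include matched buffer and a mock purification.
2. Keep trypsin if your CM3 inhibits dose-dependently and those controls do not. If neither preparation inhibits, investigate the assay, enzyme source and native material.
3. If only the native preparation inhibits, record circular dichroism at 190–260 nm with a 1 mm path, in 10 mM sodium phosphate without NaCl. The native fold is expected to contain four α-helices, so little helix points to misfolding and a need for better protein.
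4. A helical spectrum justifies another target, since the native mixture may owe its activity to other isoforms or combined subunits. Try α-glucosidase first, with a known inhibitor such as acarbose as the positive control. CM3 from 293T cells does inhibit this enzyme, although why it lacks its namesake activities is unknown.
5. Deliberately damage an aliquot, for example by prolonged heating, and compare its curve with the fresh one. This establishes whether the readout follows deterioration.

Once fresh protein inhibits dose-dependently and damaged protein inhibits less, choose a concentration in the proportional range. Compare lots by their fresh inhibition and storage temperatures by f.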